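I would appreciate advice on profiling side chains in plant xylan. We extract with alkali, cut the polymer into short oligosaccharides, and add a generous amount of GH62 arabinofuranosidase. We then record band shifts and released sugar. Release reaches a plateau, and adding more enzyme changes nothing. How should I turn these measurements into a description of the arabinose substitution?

Treat the plateau as the arabinose your GH62 can reach. A residue can remain untouched because the xylose beside its own carries arabinose or glucuronic acid. Extra time and enzyme may make no difference, whereas GH51 can release it.

Start by testing both enzymes on defined substrates with isolated and adjacent decorations. Experience varies among laboratories, and the evidence is too narrow to cover whole enzyme families.

Next, digest parallel portions of your sample with each enzyme, keeping an untreated portion for comparison and an isolated-arabinose substrate as a positive control. Bands that respond to both probably carry isolated arabinose. Bands that respond only to GH51 probably carry arabinose with a decorated neighbour, which your current assay would miss. Bands that respond to neither may lack arabinose or have it capped, so follow up with a GH3 xylosidase known to uncap it. A negative result there is inconclusive.

Report these classes separately. Match fully debranched products to linear standards, and establish linkages and positions by NMR or tandem mass spectrometry.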